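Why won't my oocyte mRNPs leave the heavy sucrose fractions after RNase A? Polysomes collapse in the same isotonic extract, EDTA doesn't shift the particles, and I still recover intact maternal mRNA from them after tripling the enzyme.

Most likely they're masked storage mRNPs, whose protein coat shields the RNA at isotonic salt and holds the particle together. Collapsing polysomes show that the enzyme works, and EDTA resistance argues against ribosomes. I'd compare three treatments, starting with salt:

- To loosen the coat, digest in 450 and 600 mM NaCl, since the salt your particles need is uncertain. Include a salt-only control at each. Moving to lighter fractions only with RNase suggests that protected RNA held them together. A shift with salt alone points to salt-sensitive assembly, so try an intermediate concentration.
- To test RNase A's pyrimidine preference, use RNase I or micrococcal nuclease with calcium.
- To test membrane attachment, add 1% Triton X-100 with 0.5% deoxycholate.

Follow both the mRNA and a coat protein, such as the Y-box protein or DDX6. If nothing shifts, try 1 to 2 M urea. Digestion of phenol-extracted RNA by the same RNase dose would confirm protection.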